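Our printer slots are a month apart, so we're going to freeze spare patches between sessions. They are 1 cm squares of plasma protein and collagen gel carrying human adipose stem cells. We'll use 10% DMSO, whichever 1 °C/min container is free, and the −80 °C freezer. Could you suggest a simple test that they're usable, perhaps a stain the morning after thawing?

Choose one container and log a medium-filled vial in it, fully loaded. Identically rated containers can differ threefold in cooling time, and patches from faster ones can stain equally well next morning yet secrete less and later die more. Look for a repeatable 30 minutes or so between −10 and −40 °C. If yours is much quicker, split one print batch between it and a slower container, since speed is only a suspected cause. Follow thawed and unfrozen patches for 96 hours, and use the container that best gives steady viability, rising cell numbers and accumulating IL-8.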